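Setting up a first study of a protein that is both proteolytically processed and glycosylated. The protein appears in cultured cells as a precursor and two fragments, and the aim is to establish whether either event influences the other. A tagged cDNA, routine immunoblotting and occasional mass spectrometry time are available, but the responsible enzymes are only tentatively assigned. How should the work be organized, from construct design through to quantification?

Start by measuring glycosylation on the wild-type precursor and both fragments, then perturb each event in two independent ways and measure the other. Agreement between methods matters because a mutation or inhibitor can affect both events directly.

Put different small tags at the two ends, after any signal peptide, so that both fragments are visible. Express near endogenous levels, since excess protein can saturate either enzyme. Establish the glycan class early, using PNGase F and Endo H for a secretory protein (resistance to both suggests O-glycans), or O-GlcNAc detection for a nuclear or cytosolic one. Spend the first mass spectrometry session mapping glycosites and the cleavage junction in immunoprecipitated bands, including a semi-specific search for new termini.

Next, make two different cleavage-blocking mutants and remove the glycosites singly and together, usually with Asn-to-Gln or Ser/Thr-to-Ala changes. Check expression and localization. In parallel, test the wild-type protein with inhibitors and two siRNAs per candidate enzyme, which also tests the assignments. Always compare mutant precursor with wild-type precursor. If one enzyme may do both jobs, as O-GlcNAc transferase does on HCF-1, even conservative cleavage-site substitutions might lower glycosylation by trapping it. In that case, block cleavage by disrupting docking at that site and confirm by deleting the site, checking that the glycosylated region still binds the enzyme on its own.

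Quantify processing as fragment divided by fragment plus precursor, using the same tag on unsaturated blots. Quantify glycosylation as the modified share of each peptide's total signal, counting all glycoforms and treating it as relative because ionization differs. Use at least three independent experiments, and batch the decisive samples into a second mass spectrometry session. Because steady-state levels also reflect turnover and secretion, check the medium and follow up any effect with an induction time course or a cycloheximide chase over roughly eight hours.

If mutation and enzyme perturbation agree, you have good evidence of coupling, provided the enzyme isn't shared. An effect seen with only one mutant, or only with cleavage-site substitutions, more likely reflects altered folding or enzyme binding. Where results stay ambiguous, compare cleavage of glycosylated and unmodified protein in vitro.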